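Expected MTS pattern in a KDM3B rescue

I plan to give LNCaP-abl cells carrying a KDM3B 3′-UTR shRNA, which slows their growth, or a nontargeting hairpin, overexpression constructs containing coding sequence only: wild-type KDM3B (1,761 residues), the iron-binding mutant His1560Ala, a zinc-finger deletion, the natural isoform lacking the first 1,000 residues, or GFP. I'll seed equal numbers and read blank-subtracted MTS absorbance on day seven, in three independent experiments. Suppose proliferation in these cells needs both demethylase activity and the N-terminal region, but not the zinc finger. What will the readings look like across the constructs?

In the knockdown cells, wild-type KDM3B and the zinc-finger deletion should restore absorbance to near the nontargeting level, while His1560Ala and the short isoform should stay low, alongside GFP. With the nontargeting hairpin, all five should read similarly high, because endogenous KDM3B remains.

The constructs lack the 3′ UTR, so all escape the shRNA, and rescue depends on what each protein can do. Wild type and the zinc-finger deletion supply both required features. His1560Ala keeps the N-terminal region but cannot properly bind the iron needed for demethylation. The short isoform keeps the catalytic domain but lacks the required N-terminal region. GFP supplies neither and sets the unrescued baseline.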